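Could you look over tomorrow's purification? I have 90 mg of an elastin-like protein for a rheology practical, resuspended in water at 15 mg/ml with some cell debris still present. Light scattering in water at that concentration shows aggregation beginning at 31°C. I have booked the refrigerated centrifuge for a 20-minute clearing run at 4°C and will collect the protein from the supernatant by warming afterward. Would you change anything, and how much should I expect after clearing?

Keep your 20-minute run. Cold spins become costly when a protein is already starting to aggregate at the spin temperature, because longer runs then pellet more product. Yours starts at 31°C at the working concentration, a full 27°C higher, so cutting the time should gain almost nothing.

Precool the rotor, let the protein dissolve fully, spin as booked and keep the supernatant. Expect close to 90 mg, less handling losses. Then warm it beyond the transition, centrifuge it warm, redissolve the pellet in cold water and run your usual purity gel.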